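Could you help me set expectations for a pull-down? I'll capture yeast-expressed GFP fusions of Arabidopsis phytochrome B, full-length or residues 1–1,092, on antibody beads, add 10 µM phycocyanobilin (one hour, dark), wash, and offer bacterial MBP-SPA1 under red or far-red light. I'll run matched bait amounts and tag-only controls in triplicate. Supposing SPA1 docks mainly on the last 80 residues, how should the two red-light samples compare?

Phytochrome B made in yeast lacks a chromophore, but it attaches phycocyanobilin by itself, and an hour at 10 µM should give photoactive protein from both constructs. Red light then produces Pfr, the form that favours SPA1 binding. Since the full protein has 1,172 residues, ending it at 1,092 removes exactly the proposed docking region.

The main concern is that truncation or capture could damage the bait, so that lost binding would say little about a site. To explain the result, that damage would have to disable most of the truncated protein while sparing the full-length version. Capture is gentle and shared by both, and the photosensory module, roughly the first 650 residues, binds bilin and photoconverts without any of the C-terminal half. General loss of light responsiveness is therefore unlikely. A local effect is more plausible, because the cut falls within the histidine kinase-related domain and could disturb its fold or dimer contacts. That would limit how precisely a loss maps the contact, but it would also reduce binding, leaving the prediction unchanged.

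Under the stated supposition, full-length phytochrome B should recover clearly more MBP-SPA1 in red light than the truncation does at matched bait levels. The full-length signal should exceed its far-red counterpart, while the truncation should lie near the far-red or tag-only level, perhaps with a faint band from secondary contacts. That pattern would show that the last 80 residues are needed for efficient binding. Red-dependent capture of PIF3 by both baits would be a convenient confirmation that the truncation still switches.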